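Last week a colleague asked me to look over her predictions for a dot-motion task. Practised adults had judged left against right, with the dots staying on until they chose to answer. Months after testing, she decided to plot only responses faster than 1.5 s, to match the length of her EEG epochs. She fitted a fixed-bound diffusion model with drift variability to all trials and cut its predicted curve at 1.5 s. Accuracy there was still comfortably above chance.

Her approach is sound. Cutting off the curve misleads when people have learned a response window, because even without penalties they may accept less and less evidence, ending near chance as time expires. Her participants answered whenever they liked, and a cutoff chosen months later cannot have changed their decisions. It really is simple truncation, so she should keep the model and its prediction. Findings on how people adjust their evidence requirements vary between labs, so she should make the ordinary check of overlaying observed accuracy, and then finish the figure.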